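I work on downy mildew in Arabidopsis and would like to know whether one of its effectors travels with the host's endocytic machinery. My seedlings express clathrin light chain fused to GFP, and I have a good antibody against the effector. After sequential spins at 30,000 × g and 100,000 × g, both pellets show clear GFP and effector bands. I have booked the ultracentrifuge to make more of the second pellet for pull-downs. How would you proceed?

Make the 30,000 × g pellet your main input for the anti-GFP beads. Clathrin lingers on plant vesicles as far as the early endosome, so your bait can retrieve large compartments that sediment in that spin. The effector band in your second pellet could come from unrelated vesicles, including the mildew's own.

Harvest heavily infected seedlings and keep detergent out of extraction, resuspension and washing. Run a separate capture from the 100,000 × g pellet alongside, using the same tissue equivalent. Measure each eluate's effector signal and its effector-to-GFP ratio, and scale up on that basis. The case for the slower pellet comes from limited work on late blight in Nicotiana, so it needs this check in your system.

A convincing eluate should lack chloroplast, Golgi and endoplasmic reticulum markers, as well as a secreted protein that remains in the apoplast. Also test that effector expressed in the cytoplasm binds a known partner but not the bait, and that your puncta take up FM4-64 and disperse in Triton X-100. Even then, claim only association until you have protease protection data.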